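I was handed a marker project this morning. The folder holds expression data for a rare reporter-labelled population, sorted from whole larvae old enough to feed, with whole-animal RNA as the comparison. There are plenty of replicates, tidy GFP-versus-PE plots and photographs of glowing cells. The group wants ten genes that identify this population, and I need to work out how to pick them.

A quick top ten could be a list of pancreatic enzymes, even after I strike out the stress response. These larvae have differentiated digestive organs, whose cells might autofluoresce or express a little reporter. Either way, they could sit inside that tidy gate and appear in those photographs, sort after sort.

It would not take many. If they supplied, say, 3% of my sorted RNA and 0.1% of the reference, their most abundant exclusive transcripts would approach thirtyfold. A real marker expressed near background would score far less.

So I will first look up where each leading gene is normally made. If one organ's products appear together, I will flag them and whatever rises and falls with them. Then I will find the accepted, tissue-restricted markers of our population. If those sit a couple of hundred places down, that is how far I must read.

I should nominate well over ten, spread across that range, for in situ hybridization in intact animals. I won't rely on qPCR of the leftover RNA, because any passengers are in that tube too.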